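Can a measuring aid change the answer? I have been reading about two that do.

The FUCCI-4 system uses four fluorescent proteins to show where a cell is in its division cycle. One, fused to a histone, can slow the proliferation of U2OS cells, possibly by disturbing DNA packaging. The timer alters the timing.

Electrical pacing makes stem-cell-derived heart cells beat at one rate for fair comparison. Yet it can conceal inherited differences in the length of each electrical beat, probably because the stimulus arrives before the lines' starting voltages drift apart.

The mechanisms differ, but both aids act on living cells while seeming merely to help observe them.

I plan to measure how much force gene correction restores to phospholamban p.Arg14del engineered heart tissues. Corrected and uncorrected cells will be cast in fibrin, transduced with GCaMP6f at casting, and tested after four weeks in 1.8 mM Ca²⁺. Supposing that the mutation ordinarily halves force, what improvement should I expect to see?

My measuring aid also takes part in the process I am comparing, so it may move each group by a different amount. Like the histone fusion, GCaMP6f is present throughout growth. Like pacing, it touches the very thing that separates the lines, here Ca²⁺ handling.

Neither example gives me the direction. That is a particular fact about this model: prolonged GCaMP6f can strengthen the mutant, probably by buffering harmful Ca²⁺, and weaken healthy tissue a little. Instead of a doubling, I might see a gain of only about a quarter, and undervalue the correction. The evidence is too narrow to use that as a conversion factor.

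I can switch off a stimulator, but I cannot undo weeks of partial treatment, so I need separate tissues. I will cast eight untransduced, eight empty-vector and eight sensor tissues per line, match vector doses, and repeat across batches. Sensor against empty vector will test what GCaMP6f does to each genotype. The benefit of correction will come from the untransduced tissues alone.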